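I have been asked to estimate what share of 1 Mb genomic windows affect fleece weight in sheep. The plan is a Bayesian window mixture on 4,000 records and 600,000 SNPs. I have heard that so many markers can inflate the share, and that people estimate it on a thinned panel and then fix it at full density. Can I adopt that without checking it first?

No. In simulated cattle at this ratio, a common-variance model admits nearly every window, most likely by fitting noise. I expect the same in sheep, but even thinned panels can inflate when records run short. Window-specific variances would just hand back my starting value.

I'll simulate traits with known shares on our genotypes and record count, then fit the common-variance model to all SNPs and to 50,000 evenly spaced ones, starting from 0.04 and 0.4. If the full panel recovers the truth, I'll estimate directly. If only the thinned one does, I'll give the two stages a try.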